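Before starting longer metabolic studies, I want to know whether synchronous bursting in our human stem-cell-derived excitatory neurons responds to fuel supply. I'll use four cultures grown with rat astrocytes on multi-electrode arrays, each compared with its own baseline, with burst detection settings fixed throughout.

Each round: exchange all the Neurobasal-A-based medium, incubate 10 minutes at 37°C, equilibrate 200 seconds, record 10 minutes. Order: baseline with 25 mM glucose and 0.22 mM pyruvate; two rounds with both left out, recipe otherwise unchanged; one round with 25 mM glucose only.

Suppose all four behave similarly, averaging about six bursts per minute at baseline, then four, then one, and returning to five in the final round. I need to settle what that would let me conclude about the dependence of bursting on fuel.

Your withdrawal rounds differ from baseline in more than fuel. Leaving out 25 mM glucose also removes about 25 mOsm, roughly a tenth of the medium's osmolarity, and adding it back reverses both changes, so recovery alone cannot separate them. To explain your result, though, that modest dilution would have to suppress bursting by over 80%. Lower osmolarity generally swells cells, narrows the extracellular space and favours synchronous firing. It also acts within minutes, whereas your largest fall comes in the second round at essentially the same osmolarity. That delay fits washout of residual glucose and depletion of reserves, including astrocyte glycogen, much better.

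The later rounds also carry more accumulated handling, and complete medium changes can disturb firing. But every recording follows the same exchange and settling time, and the most handled round rebounds from one burst per minute to five. Cumulative disturbance or deterioration could account for the small shortfall from six, but hardly for the fall and recovery.

You could reasonably conclude that synchronous bursting in these co-cultures depends reversibly on external fuel, falling substantially within about 45 minutes of withdrawal, and that glucose without added pyruvate restores most of it. Amino acids remain in the medium, so this is glucose and pyruvate withdrawal, with some potential fuel still present. The experiment would not tell you whether pyruvate alone suffices, how much glucose is needed, or whether the neurons use it directly or through the astrocytes. It is a sound basis for starting the longer studies.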